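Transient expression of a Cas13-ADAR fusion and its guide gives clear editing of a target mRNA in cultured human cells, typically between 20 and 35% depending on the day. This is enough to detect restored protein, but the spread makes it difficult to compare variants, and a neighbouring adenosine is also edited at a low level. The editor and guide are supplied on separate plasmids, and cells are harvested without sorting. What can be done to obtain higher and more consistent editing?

Most of the spread probably comes from transfection efficiency, because cells that miss either plasmid still contribute unedited RNA. I would put the editor and guide on one plasmid, link a fluorescent marker to the editor through a 2A peptide, and sort a fixed brightness window at 48 hours. For a quick check, co-transfect GFP with your current plasmids and compare sorted and unsorted cells. If sorting raises editing and narrows the spread, delivery is the limitation.

Without a sorter, use a puromycin marker and select for two days, starting a day after transfection (usually 1 to 2 µg/ml for HEK293T). For a long series of guide comparisons, an integrated, inducible editor is worth making.

If editing stays modest in sorted cells, optimise the guide. Keep a cytidine opposite the target adenosine, and try 30 and 50 nucleotide spacers with three or four mismatch positions each. With separate plasmids, also try a two- to fourfold molar excess of guide. U6 guides stay mostly nuclear, so if your editor is cytoplasmic, try a U1 cassette, which gives capped, exported guides. Replace the whole snRNA body with a guide starting with adenosine (30 nucleotide spacer), keeping the native downstream region and 3′ box. The gain on your target is uncertain, so compare it with the same spacer under U6.

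Higher editing may increase the bystander edit. Placing a guanosine opposite that adenosine usually suppresses it, though it can cost some on-target activity when the sites are adjacent. If the change is silent, you may be able to leave it.

Finally, keep passage number and confluence consistent, run triplicates, and normalise to the same reference construct in every experiment.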